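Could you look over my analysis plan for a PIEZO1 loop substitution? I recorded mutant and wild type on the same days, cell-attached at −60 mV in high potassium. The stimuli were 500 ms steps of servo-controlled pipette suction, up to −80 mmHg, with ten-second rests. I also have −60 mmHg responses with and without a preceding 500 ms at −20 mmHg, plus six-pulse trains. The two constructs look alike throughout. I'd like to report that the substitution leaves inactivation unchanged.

A normal-looking decay is doubtful when it comes from a probe held still against a cell. The cell relaxes, force fades, and deactivation can probably disguise a defect. Your stimulus was regulated suction, so that concern does not apply, and your conditioning pulses already address adaptation of the patch. Go ahead with the standard analysis.

1. Subtract the baseline from each sweep. Exclude patches with unstable seals, using the same criteria for both constructs.
2. Normalise peaks to each patch's maximum and fit I/Imax = 1/(1 + exp((P50 − P)/k)), where P is suction magnitude, P50 gives half activation and k is the slope factor. This reveals any sensitivity shift that would make equal pressures an unfair comparison.
3. Choose three near-saturating pressures from those curves, typically −50, −55 and −60 mmHg. Divide peak by end-of-step current at each, and average to get one value per patch. Wild type is usually around 5, but your matched controls are the reference.
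4. Divide each conditioned test peak by its unconditioned partner. This measures how many channels remain available, and normal channels give somewhere near a half.
5. Express each peak in a train as a fraction of the first, and compare constructs at matching gaps. Both should decline similarly.
6. Compare the groups statistically, counting patches as observations. Give confidence intervals for the differences so readers can see how large a change you have excluded.

If decay and availability agree with wild type within usefully narrow intervals, write that the substitution did not detectably alter inactivation of suction-evoked currents. You need no further assay for that claim.

Keep the stimulus in the sentence, since stretch and indentation may engage different gating pathways. Findings on how well the two agree are mixed across laboratories, so check directly on your own rig before extending the claim to indentation.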